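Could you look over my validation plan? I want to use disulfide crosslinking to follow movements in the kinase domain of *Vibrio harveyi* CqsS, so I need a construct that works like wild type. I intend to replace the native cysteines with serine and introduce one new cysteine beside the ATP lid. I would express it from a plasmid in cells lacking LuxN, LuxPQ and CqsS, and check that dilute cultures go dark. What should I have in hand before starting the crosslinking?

Measure the construct's autophosphorylation directly, as well as checking light. Purify wild type, the cysteine-free parent, the final construct and inactive N320A in parallel. Under reducing conditions, incubate equal amounts with [γ-32P]ATP for matched times, separate them by SDS-PAGE, and compare labeled bands against protein loading. Repeat with fresh preparations.

Darkness alone cannot validate your construct. Plasmid-expressed H324A and S374A repress light fully, although the purified proteins give far fainter bands than wild type. That is a gel comparison, with no measured rates behind it. The lid variant K371A, in the region you are altering, is also weakened yet represses light. You could end up mapping the movements of a damaged enzyme.

Why would a weak kinase keep cells dark? Most likely, its remaining activity is enough to drive the whole response. It is also possible that cellular ATP levels or the native membrane largely restore its function.

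Start crosslinking if both repression and labeling resemble wild type. If labeling is reproducibly weak, record the construct as impaired in vitro and revise the substitutions.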